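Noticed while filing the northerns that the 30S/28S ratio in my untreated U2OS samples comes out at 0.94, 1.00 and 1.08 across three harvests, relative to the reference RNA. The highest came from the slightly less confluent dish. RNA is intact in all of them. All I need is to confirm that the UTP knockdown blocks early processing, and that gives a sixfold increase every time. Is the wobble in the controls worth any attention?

No. Your controls are all within 8% of the reference, which is ordinary scatter for northerns from separate harvests and tiny beside a reproducible sixfold increase. The less confluent dish might have been making slightly more pre-rRNA, but one dish can't establish that, and it wouldn't change the conclusion.

The knockdown blocks early processing. Normalise each knockdown to the control from the same harvest, show all three replicates and finish filing the blots.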